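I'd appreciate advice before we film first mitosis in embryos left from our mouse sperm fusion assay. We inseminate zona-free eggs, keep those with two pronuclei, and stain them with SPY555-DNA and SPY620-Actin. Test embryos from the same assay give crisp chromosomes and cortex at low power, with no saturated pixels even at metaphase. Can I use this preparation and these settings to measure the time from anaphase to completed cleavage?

Yes, you can. The concern with these dyes arises when zygotes are stained inside the zona pellucida. They reportedly label much more weakly than zygotes stripped with acid Tyrode's, so an exposure chosen on the former can overexpose the latter. Your eggs had lost their zonae before insemination, and your test embryos came through the same procedure. There is nothing left to remove, and your signal is already good.

I would run it this way:

1. Stain exactly as you did for the test, with no added acid step. Transfer gently, since these embryos stick and damage easily.
2. Mount them in your usual imaging medium, cover with oil, and maintain 37°C and 5% CO₂.
3. Retain the tested power and exposure. You have already checked metaphase, when compact chromosomes are likely to saturate.
4. Record at a fixed interval, and subtract each embryo's anaphase onset time from its cleavage completion time.
5. Keep unstained embryos from the assay alongside to check that labeled, imaged embryos divide on schedule.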